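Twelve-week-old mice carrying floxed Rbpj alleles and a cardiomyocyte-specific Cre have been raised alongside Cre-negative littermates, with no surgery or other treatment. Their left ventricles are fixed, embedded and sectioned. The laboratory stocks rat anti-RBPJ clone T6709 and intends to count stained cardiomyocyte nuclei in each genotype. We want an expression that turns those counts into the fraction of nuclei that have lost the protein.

These hearts are unstressed, so Notch activity is low. A nucleus stains only if RBPJ is both present and recognized. If controls have positive fraction C and deletion removes fraction L, knockouts show K = C(1 − L), giving L = 1 − K/C. T6709 follows Notch activation, so C approaches zero even though the protein is there, and the ratio becomes noise. Measure both fractions with a total-RBPJ antibody, such as Cell Signaling's D10A4. Experience across labs is mixed, so verify the difference between clones on your own control sections.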